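Rescreening a silent adenylation domain

When you screen excised adenylation domains for substrate specificity, it is unsafe to read a blank ATP-PPi exchange result as a dead protein or an incomplete panel. A functional domain can give no exchange signal yet reveal its substrate by hydroxylamine trapping. Confirmation by intact protein MS can also mislead. With excess substrate, a fungal glycine-activating module attaches several residues within minutes, hiding the expected single-residue shift.

Rescreen by trapping. Mix 150 µL of 50 mM Tris, 30 mM MgCl2, 300 mM hydroxylamine and 10 mM substrate with 150 µL of 100 mM Tris, 20 mM ATP and 20 µM enzyme, all at pH 8.0. Incubate for 16 h at 30 °C. Add 300 µL of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl, centrifuge at 17,000g for 5 min, and read 200 µL at 540 nm against blanks.

To confirm loading, incubate 100 µM holo protein, including its carrier domain, with two equivalents each of amino acid and ATP for 10 min at 25 °C in magnesium-containing buffer. This largely restores the single-residue shift, which equals the amino acid mass minus water. Also run 1 mM amino acid with 5 mM ATP, because limiting substrate understates real chain-building activity.

Exchange labels ATP only through the reverse reaction, whereas trapping needs only the forward reaction, converting the adenylate into a hydroxamate that forms a coloured iron complex. One possible explanation for the silence is that adenylation does not run backwards. Alternatively, exchange may be too slow to detect in a shorter assay with less enzyme. Trapping should help either way.

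If trapping is also blank, repeat it alongside a known active domain and its substrate. If only that control gives a signal, revisit your construct and panel.

Both effects occur in vitro in the second module of Aspergillus nidulans SidC. Exchange works for that enzyme's other two adenylation domains, and its third module loads just one residue with excess substrate. A stand-alone bacterial adenylation domain in streptothricin biosynthesis also builds chains. Homologous glycine-activating domains are untested, so neither assume nor exclude these effects there.

By default, rescreen a silent domain by trapping before blaming the protein or panel, and confirm by MS with both limited and excess substrate.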